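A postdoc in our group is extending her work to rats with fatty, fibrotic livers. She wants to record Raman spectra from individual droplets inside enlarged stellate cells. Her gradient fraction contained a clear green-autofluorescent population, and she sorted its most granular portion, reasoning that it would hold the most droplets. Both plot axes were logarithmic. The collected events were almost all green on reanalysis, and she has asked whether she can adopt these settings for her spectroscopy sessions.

High side scatter and bright fluorescence do not establish that a cell still has discrete droplets. Among hypertrophied stellate cells from mice, the strongest scatterers mostly leave the sorter opaque and glowing throughout the cytoplasm. They pass a fluorescence purity check, so her reanalysis cannot tell her whether she has anything to aim the spectrometer at.

She probably needs a side-scatter ceiling. The evidence is limited to one mouse diet model and one sorter, however, so she must check it in rats:

1. Run a 100 µm nozzle at about 25 psi. Remove debris on logarithmic scatter plots, then exclude doublets. A SYTO16-stained aliquot can locate the cells if necessary.
2. Change side scatter to a linear axis, which spreads out the bands her plot compressed. Read it from the 561 nm laser if possible, to avoid any fluorescence contribution from 488 nm excitation.
3. Plot this against logarithmic green fluorescence, excited at 488 nm and detected at about 513/26. Place the green floor above both healthy-liver cells and the dim population.
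4. Test-sort medium and high scatter bands separately. Classify 100–200 cells from each as intact, opaque or non-fluorescent, using phase contrast and green fluorescence. The intact fraction, f, is the number with fluorescence confined to distinct droplets divided by all cells counted.
5. If the mouse pattern holds, put the ceiling where opaque cells begin to dominate and collect the medium band. Try lowering it if too many remain.
6. Sort at least N/(f × r) events, where N is the number of intact cells required and r is measured recovery. In mice only about half the medium band is intact, with wide variation, so two to three times N before handling losses is a starting budget.

She should recheck the collection and record from visibly intact cells that day, since opaque cells become more common in culture. Whether they are dead or injured by sorting is unresolved.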